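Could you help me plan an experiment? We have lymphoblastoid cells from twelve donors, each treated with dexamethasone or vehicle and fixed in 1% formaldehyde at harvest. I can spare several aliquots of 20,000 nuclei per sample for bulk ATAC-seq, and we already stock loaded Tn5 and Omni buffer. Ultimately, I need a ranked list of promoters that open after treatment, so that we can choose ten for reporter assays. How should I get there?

Tagment these nuclei at 55 °C. Your ranking depends on promoters standing clear of background, and after fixation you can expect about 1.5 times the transcription start site (TSS) enrichment that the usual 37 °C gives. Heat lowers enrichment in native nuclei, so their protocol is a poor guide here.

1. Pilot both temperatures on spare aliquots, because the evidence covers little beyond one cell line. Compare TSS enrichment (peak aggregate TSS coverage divided by coverage 2 kb away), mitochondrial fraction and the fraction of nuclear reads in a pooled peak set. The last can stay flat while promoters improve. Inspect promoter coverage too.
2. For each library, suspend 20,000 permeabilised nuclei in 6.6 µL PBS with 0.04% BSA.
3. Add 10 µL 2× Omni buffer, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20, 2 µL water and 1 µL loaded Tn5.
4. Unless your pilot disagrees, hold at 55 °C for 30 minutes in a thermocycler without shaking. Use one temperature for every donor and treatment, since it shifts apparent motif accessibility.
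5. Add 60 µL of 10 mM Tris, pH 8.5, containing 0.067% SDS and 1.33 mg/mL proteinase K. Reverse crosslinks for 15 hours at 65 °C and 1,000 rpm, then purify and amplify.
6. Sequence to at least your nuclear read target divided by one minus the mitochondrial fraction. Fixed libraries can be about half mitochondrial, and heat raises that share. At one half, 30 million nuclear reads require 60 million in total.
7. Count deduplicated nuclear fragments in promoter windows and test for treatment effects with donor in the model. Rank the promoters that pass your false discovery threshold by their gain in accessibility, and take the top ten.

You will give up a little enhancer coverage, which is a reasonable price for a promoter shortlist.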